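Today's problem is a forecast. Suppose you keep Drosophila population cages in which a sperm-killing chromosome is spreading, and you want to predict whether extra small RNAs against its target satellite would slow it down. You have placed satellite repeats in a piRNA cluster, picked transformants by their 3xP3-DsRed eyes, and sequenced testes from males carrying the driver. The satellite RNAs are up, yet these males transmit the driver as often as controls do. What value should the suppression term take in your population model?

You will be tempted to say zero, but you cannot estimate that term yet. Those red eyes mean that a strong euchromatic promoter is sitting inside a heterochromatic cluster. It may change how transcripts are made or routed, giving RNAs that the sequencer counts but that do nothing. Deeper sequencing and more progeny cannot rule this out, and every forecast would inherit the error.

First, and above all, take the marker out. If it has flanking loxP sites, cross to Cre, recover marker-negative chromosomes, and cross Cre away. Confirm by PCR that the marker has gone and the repeats remain. Without those sites, delete it by editing or rebuild the allele.

Second, compare parental, marked, and marker-free chromosomes in one background. Sequence small RNAs from each assayed genotype, including the host cluster's own output, which an insertion can lower. A marker-free empty insertion controls for that.

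Third, score at least ten males per genotype. For each, calculate D/(D + wN), where D and N count driver and non-driver offspring. The viability term w is the ratio of driver to non-driver offspring from heterozygous mothers, in whom sperm killing cannot occur.

Fourth, raise the RNAs from the native satellite. Kipferl knockout is a candidate, but whether it raises them in testes is unsettled. Count it only after replicated small RNA sequencing shows a rise in testes of your assayed genotype. It affects other repeats too, so it cannot stand alone.

Fifth, try several driver haplotypes, checking each for RNA depletion against a non-driving control with matched repeat copy number. One that does not deplete them may not respond.

Now give your model the marker-free estimate. If suppression appears only after excision and the native manipulation agrees, the marker probably hid it. If the RNAs remain elevated without effect, zero applies to that dose and haplotype only. Evidence for masking is narrow and its mechanism untested, but checking costs just a few crosses.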